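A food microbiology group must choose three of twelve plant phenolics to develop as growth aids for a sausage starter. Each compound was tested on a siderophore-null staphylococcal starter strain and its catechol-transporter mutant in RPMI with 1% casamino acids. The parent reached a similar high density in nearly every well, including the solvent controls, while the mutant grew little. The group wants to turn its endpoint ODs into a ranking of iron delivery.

The ranking follows from what limits yield. As a rough model, write blank-corrected OD as

Y = min(K, a(F + H + C)).

Here K is the iron-replete yield, a converts iron to OD, and F is iron obtained without the transporter. H and C are iron imported through it using medium ligands and the candidate, respectively.

Subtracting the solvent control gives aC only while Y stays below K. Casamino acids can contain catechol-like carriers, making H large. The parent then approaches K unaided, so even excellent candidates score near zero. The mutant receives only F and appears unfit.

H must therefore be reduced before ranking. Its size across suppliers is unknown, so grow both washed strains with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent parent advantage that iron erases points to H. Confirm by complementation.

Switch to plain RPMI, adding purified amino acids if necessary. Verify that both strains grow poorly unaided, iron rescues both, and a known catechol rescues only the parent. Then rank by Y(candidate) − Y(solvent), crediting gains that shrink in the mutant and return with complementation.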